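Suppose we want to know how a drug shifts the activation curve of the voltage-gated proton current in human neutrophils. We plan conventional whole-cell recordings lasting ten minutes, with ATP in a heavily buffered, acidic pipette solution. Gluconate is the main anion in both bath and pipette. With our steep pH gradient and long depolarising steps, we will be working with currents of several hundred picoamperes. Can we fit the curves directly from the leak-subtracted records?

Whenever you dialyse a neutrophil for minutes, ask what else will be conducting by the end. These cells develop the so-called swelling-activated anion current after break-in, and they do it even when the bath is slightly hypertonic. In chloride, expect tens of picoamperes or more near +100 mV within five minutes. Gluconate gets through too, with roughly a sixth of the permeability. If we were hunting a cation current of a few picoamperes, that would send us to perforated patch, or make us consider a blocker.

Now look at the size of today's signal. We have hundreds of picoamperes of proton current, and chloride has already been replaced on both sides of the membrane. What gluconate carries is dwarfed by what we came to measure. Adding a blocker would give us another compound to validate for no useful gain, and we want the open pipette for its pH buffer.

So record as planned, subtract leak in the usual way, and fit the activation curves with and without the drug.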